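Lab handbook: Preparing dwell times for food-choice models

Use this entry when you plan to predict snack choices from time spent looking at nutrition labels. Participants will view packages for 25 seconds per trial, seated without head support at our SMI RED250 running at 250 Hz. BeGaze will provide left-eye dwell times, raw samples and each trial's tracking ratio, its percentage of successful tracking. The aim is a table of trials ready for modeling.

1. Export raw left-eye timestamps, pupil diameters and event labels. In head-free RED250 recordings, long gaps get labeled as blinks, which BeGaze's ratio does not count as lost. An almost perfect trial can lack about a third of one eye's signal. Gaze vanishes too, so missing data can resemble disinterest in the label.
2. For every candidate trial, count samples with positive diameter and no blink label before any interpolation, and divide by 6,250. This gives coverage. Good trials cannot speak for their neighbors.
3. Find each trial's longest blink, because normal ones last only a few hundred milliseconds. If these explain the shortfall, ordinary ratio screening and blink removal suffice.
4. If large shortfalls or multi-second blinks appear, apply an 80% ratio screen and reject trials with blinks over 5,000 ms. That limit is usable without being demonstrably the best.
5. Review coverage in the remaining trials, since repeated shorter gaps also erase looking time.
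6. Log usable seconds and exclusions by rule so that losses are visible, then fit the model to the retained trials.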